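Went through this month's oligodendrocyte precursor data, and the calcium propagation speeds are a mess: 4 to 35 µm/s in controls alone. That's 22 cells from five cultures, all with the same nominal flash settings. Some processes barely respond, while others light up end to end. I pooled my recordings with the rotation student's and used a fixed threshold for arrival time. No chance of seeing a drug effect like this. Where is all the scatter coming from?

My best bet is the fixed threshold, acting on responses of very different sizes. A large signal crosses it early and a weak one late, so amplitude differences turn into speed differences. You may also be mixing passive spread with regenerative waves, which shouldn't share an average.

You can test that without new recordings. Subtract background, convert to ΔF/F, define arrival as time to half of each region's own peak, and fit distance along the process against time. Regions below about three baseline standard deviations count as failures and get no arrival time. Kymographs should separate steady fronts from signals that fade and slow. Frame rate needs checking too, since at 35 µm/s a wave crosses 35 µm in a second, and you want at least five to ten frames across that.

Next is unequal stimulation, which would help explain the weak versus end to end responses. The same flash settings don't guarantee the same release when loading, focus and spot position differ, and extra cage or dye can add buffering. Plot the new speeds against local amplitude, baseline brightness and loading time, colored by operator. If your datasets separate, you and the student should compare methods on sister coverslips on the same day. If either of you loaded caged calcium through a whole-cell pipette, analyze those cells separately and use intact, AM-loaded cells from now on, since an attached pipette can weaken and slow the spread, probably by supplying fresh chelator. Simultaneous onset along a process would suggest stray UV or electrical spread.

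Then there's biology, since OPCs change their calcium signaling as they differentiate. Clustering by culture, days in vitro or branching would point there, though operator and culture may be confounded.

For the drug experiment, fix culture age, morphology and loading, measure flash power daily, and image at 20 Hz or more. If two control flashes a few minutes apart agree, compare each cell before and after drug, alongside vehicle controls. Otherwise use sister coverslips, with culture as the replicate. If speed stays noisy, distance reached and fraction of processes propagating become the readouts, chosen before you look at drug data.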